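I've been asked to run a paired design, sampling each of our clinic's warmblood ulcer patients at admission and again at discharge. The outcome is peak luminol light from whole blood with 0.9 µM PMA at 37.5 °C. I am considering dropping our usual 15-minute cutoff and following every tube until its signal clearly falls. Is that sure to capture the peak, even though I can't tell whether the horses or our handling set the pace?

Yes, it is, because a curve that has risen and clearly fallen contains its peak, whatever set the pace. Blood from such patients peaks at around 50–60 minutes in this assay. At 15 minutes I would be comparing two unfinished rises, and pairing wouldn't stop a change in speed from looking like a change in strength.

I can therefore leave the cause of the delay open. I'll book 90 minutes as a working allowance, read every 5 minutes beside buffer controls, and keep going at either visit if any curve has yet to turn down.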